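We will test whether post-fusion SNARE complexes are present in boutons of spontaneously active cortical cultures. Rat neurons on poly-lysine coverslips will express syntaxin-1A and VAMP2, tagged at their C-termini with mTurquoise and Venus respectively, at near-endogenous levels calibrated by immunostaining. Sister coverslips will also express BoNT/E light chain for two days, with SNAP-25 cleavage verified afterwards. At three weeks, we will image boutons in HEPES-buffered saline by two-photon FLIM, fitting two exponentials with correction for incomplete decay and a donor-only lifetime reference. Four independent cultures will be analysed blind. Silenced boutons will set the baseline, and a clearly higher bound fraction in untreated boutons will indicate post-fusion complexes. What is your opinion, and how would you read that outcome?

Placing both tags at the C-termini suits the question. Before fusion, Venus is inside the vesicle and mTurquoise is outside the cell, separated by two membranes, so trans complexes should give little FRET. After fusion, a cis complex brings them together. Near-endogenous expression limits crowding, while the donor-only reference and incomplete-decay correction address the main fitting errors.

The remaining question is what could still produce FRET after silencing. Cleaving SNAP-25 prevents fusion without necessarily separating syntaxin from VAMP2. That matters for N-terminal probes, which share the cytoplasm and can report partial or binary assemblies, so silenced boutons cannot be assumed to give them a zero. Here the C-terminal placement keeps such assemblies essentially invisible, however many persist.

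Timing could also undermine the baseline, because an acute block may leave earlier cis complexes uncleared. Two days of toxin expression is long compared with their disassembly, and cleavage will be verified. Any leftover complexes would shrink the difference, making a positive result conservative. Much longer exposure would raise more concern about neuronal health, but this limited treatment of sister coverslips is a reasonable way to stop fusion and let its products clear.

The experiment should go ahead as designed. If untreated boutons show a clearly higher bound fraction across the four blinded cultures, the sound reading is that spontaneous activity maintains a pool of post-fusion SNARE complexes there. The result would make no claim about primed complexes or release readiness.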